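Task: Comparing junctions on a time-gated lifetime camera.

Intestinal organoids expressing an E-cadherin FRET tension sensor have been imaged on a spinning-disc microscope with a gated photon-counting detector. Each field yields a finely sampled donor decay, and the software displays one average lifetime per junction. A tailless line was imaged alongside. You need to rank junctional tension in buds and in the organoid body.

**Likely trouble:** The displayed average includes fast light that is probably autofluorescence. Also, the tailless line is an untested zero. Truncated constructs normally give shorter lifetimes than their sensors, but sparse evidence from two nuclear envelope sensors in mouse embryos shows that the order can flip.

**Repair the lifetimes.** Sum the field and fit two exponentials, convolved with the gate response, by Poisson likelihood. Use one if the second is unsupported. Hold the fast lifetime and response constant for individual junctions, and report the slow lifetime. Exclude background-dominated late gates by a single automatic rule.

**Validate the reference.**

1. Add a donor-only line, which should read longest.
2. Check that tailless protein reaches junctions and reads the same in bud and body.
3. Compare its mean with the sensor's.
4. Inhibit Rho-kinase alongside vehicle, expecting the sensor to shorten. Also apply stretch, examining mean and variance.

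Accept a well-localised, stable control only if it reads shorter and relaxation moves the sensor towards it. Rank regions using the force-responsive sensor itself, across independent cultures.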